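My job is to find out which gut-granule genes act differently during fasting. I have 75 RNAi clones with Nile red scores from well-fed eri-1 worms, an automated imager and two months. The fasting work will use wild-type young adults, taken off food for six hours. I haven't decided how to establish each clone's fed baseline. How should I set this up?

The ready-made baseline comes from an enhanced system, and the treatment will be applied to an unenhanced one. A correction factor could bridge them if enhancement only changed magnitude. But an intervention that bites harder and travels further may give a qualitatively different answer, and no shrinkage factor allows for that.

Fed eri-1 worms already differ from fed wild type in this assay. Many effects are smaller in wild type, and a few point the other way, sometimes strongly. If I reused the old scores, those few would look like genes whose role fasting overturns, and I'd chase them as my best findings.

I'll therefore measure fed wild type as the baseline, with fed eri-1 at the same stage in the same session. Each gets its own empty-vector reference and two-sided tests. Before looking at fasting, I'll sort clones into retained, weakened, unresolved and reversed, the last requiring log2 confidence intervals on opposing sides of zero and a successful repeat.

Reversed clones stay in the study. Knockdown depth and access to neurons are both untested explanations, so I'll first cut the dose in eri-1 with empty-vector bacteria. A wild-type-like response would favour depth. Without one, I'll compare knockdown in the gut alone with knockdown in neurons.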